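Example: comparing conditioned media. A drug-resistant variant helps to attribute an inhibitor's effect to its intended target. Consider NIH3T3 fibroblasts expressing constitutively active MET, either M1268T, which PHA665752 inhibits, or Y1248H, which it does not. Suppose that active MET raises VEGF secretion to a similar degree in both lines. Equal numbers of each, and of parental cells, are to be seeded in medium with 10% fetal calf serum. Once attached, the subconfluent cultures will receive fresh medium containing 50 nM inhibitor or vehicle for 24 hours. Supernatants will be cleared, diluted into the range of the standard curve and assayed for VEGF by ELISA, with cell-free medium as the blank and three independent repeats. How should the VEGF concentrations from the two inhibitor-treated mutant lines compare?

I'll start by following an M1268T cell. It attaches with MET signalling and VEGF production running, and then the medium change removes what it has secreted so far. The inhibitor enters and turns the kinase down fairly quickly. Existing VEGF message and protein in transit keep output going for a while, but VEGF mRNA is short-lived, so I expect most of the 24 hours to be spent at a reduced secretion rate. The drug remains present until collection, leaving no washout period for recovery. A Y1248H cell goes through the same handling but keeps signalling.

I wonder whether the sensitive culture could contain less VEGF merely because it stops growing. If the resistant cells doubled in a day and the sensitive cells arrested instantly, the final counts would differ twofold. But VEGF accumulates throughout the day, so the average cell numbers would differ by only about 1.4-fold, giving roughly 30% less VEGF. That is a fairly extreme case. These fibroblasts have 10% serum, which drives their growth without MET, so I expect a considerably smaller gap. It could inflate a modest difference, but it would not reverse it, and counting cells at harvest would let me allow for it.

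Could fresh serum hide the effect by inducing VEGF itself? It will probably raise the background in all the lines, but both mutants receive it equally, and the MET-driven increase is a given. Subconfluent cells are also unlikely to become hypoxic or exhaust their medium in a day.

So I expect the inhibitor-treated M1268T medium to contain less VEGF than the inhibitor-treated Y1248H medium. M1268T should fall toward the parental level, though not necessarily all the way, while Y1248H should stay near its vehicle value. That pattern would support the inhibitor lowering VEGF through MET.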